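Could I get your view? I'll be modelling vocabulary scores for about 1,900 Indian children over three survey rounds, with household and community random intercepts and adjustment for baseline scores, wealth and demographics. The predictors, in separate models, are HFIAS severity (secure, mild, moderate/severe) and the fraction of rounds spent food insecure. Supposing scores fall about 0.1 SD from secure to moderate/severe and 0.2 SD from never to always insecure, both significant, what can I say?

My first thought is whether the coding could produce these gradients. Merging moderate with severe loses detail, and the fraction of rounds takes only four values and ignores timing. But the HFIAS categories follow standard rules set without reference to vocabulary, and coarse grouping usually blurs an association. To create one, the coding errors would have to track children's scores after adjustment, and I see little reason to expect that if you fix the definitions beforehand.

I take residual confounding more seriously. Baseline scores and wealth remove a good deal, and the random intercepts handle clustering, but income shocks, parental illness or schooling could still plausibly account for part of a 0.1 to 0.2 SD difference. That limits a causal claim while leaving the association reportable.

I also wonder about comparing the two estimates. They come from separate models with overlapping predictors and different contrasts, and averaging over rounds reduces measurement noise. The larger coefficient therefore doesn't show that persistence matters more than severity.

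So I would say that both more severe and more persistent household food insecurity are associated with modestly lower vocabulary scores, after adjustment for baseline scores, wealth and demographics. Children in moderately or severely insecure households score about 0.1 SD below those in secure households, and always-insecure children score about 0.2 SD below those never insecure. I would give the confidence intervals and describe this as consistent with an effect on learning, without claiming to have established one.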